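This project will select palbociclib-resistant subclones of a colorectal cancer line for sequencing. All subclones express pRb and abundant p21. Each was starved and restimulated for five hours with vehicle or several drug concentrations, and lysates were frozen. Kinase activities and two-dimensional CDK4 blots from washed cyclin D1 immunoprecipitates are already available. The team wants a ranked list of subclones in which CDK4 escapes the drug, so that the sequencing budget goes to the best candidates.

**Basis for ranking.** Subclones will be ranked on cellular pRb phosphorylation. Ranking on the existing precipitates could send sensitive cells for sequencing, because cyclin D1-bound CDK4 can retain T172 phosphorylation and in vitro activity at an effective dose. The inhibitor should be lost during washing, and treatment apparently leaves active complexes without p21, where the cyclin antibody still finds them.

**Primary analysis.**

1. We will verify by DNA labeling that each subclone is in G1 at harvest, and repeat any mistimed harvests.
2. We will measure phospho-T826 pRb divided by total pRb in whole lysates at every concentration, and express it relative to that subclone's vehicle value.
3. We will rank subclones by the concentration needed to halve this ratio, with the parental line as reference.

**Supporting analysis.**

4. Each lysate will supply parallel cyclin D1, cyclin D3 and p21 precipitates, all assayed for activity, CDK4, cyclin and p21. None will substitute for another, however much CDK4 is p21-bound before treatment.
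5. For each precipitate, we will report the most acidic CDK4 spot divided by total CDK4, activity per recovered CDK4, and recovery itself.

**Controls.**

6. Roscovitine present throughout stimulation will test whether we can detect reduced cyclin-bound T172 phosphorylation.
7. Cyclin D1 precipitation after p21 depletion will test whether the remaining active kinase is p21-free.

**Decision rule.** A subclone whose phospho-pRb falls like the parent's will not be selected, even if its cyclin precipitates remain fully active. Reduced activation in p21 precipitates will count only as support, since CDK2 or CDK7 inhibition also produces it. Subclones that retain cellular phospho-pRb will proceed to growth assays and then sequencing.

**Uncertainty.** The expected pattern rests on qualitative evidence from a single line. We will confirm it in our parental cells and will not assume that it holds during prolonged treatment.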